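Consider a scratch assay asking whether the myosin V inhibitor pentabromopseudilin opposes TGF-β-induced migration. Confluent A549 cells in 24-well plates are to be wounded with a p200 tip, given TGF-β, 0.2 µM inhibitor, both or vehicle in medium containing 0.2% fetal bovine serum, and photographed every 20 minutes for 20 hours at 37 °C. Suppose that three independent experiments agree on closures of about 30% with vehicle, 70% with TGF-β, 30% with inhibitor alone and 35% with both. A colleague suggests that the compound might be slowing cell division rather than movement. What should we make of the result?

Your colleague's worry is worth tracing, because closure records only the area covered, and none of your four conditions directly separates cells that crawled in from cells produced by division. For this to mislead you, most of the 40 percentage points added by TGF-β would have to come from extra divisions, which the compound then prevented.

That is very unlikely here. A549 cells take roughly a day to double in full serum, and yours are confluent, in 0.2% serum and followed for only 20 hours. TGF-β also tends to restrain their proliferation while making them more motile. Moreover, the inhibitor alone leaves closure at 30%, so any effect on basal division contributes little to this readout.

The other thing that the controls could miss is toxicity confined to the combination, since cells responding to TGF-β might be more vulnerable. Losing 35 points of closure that way should produce obvious rounding, detachment or thinning of the sheet, and nothing you describe suggests it. Your 20-minute frames will show any such damage, and will also let you count mitoses and track edge cells without another experiment.

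I would read the result as inhibition of TGF-β-induced migration. At 0.2 µM, pentabromopseudilin cuts the induced closure from 40 points to 5, removing nearly 90% of it while sparing basal closure. You don't need to repeat it with mitomycin C. The assay leaves open whether the compound acts through myosin V, and whether it affects TGF-β signalling or the motility machinery downstream.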